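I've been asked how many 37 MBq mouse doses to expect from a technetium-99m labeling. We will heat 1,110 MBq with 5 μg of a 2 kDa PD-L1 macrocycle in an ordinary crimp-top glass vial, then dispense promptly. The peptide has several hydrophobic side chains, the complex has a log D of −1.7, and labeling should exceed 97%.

My arithmetic depends on a tiny quantity staying dissolved while surrounded by solid. Yet a solid offers so many weak interactions that together they can rival a real binding site. I'm reminded of a fluorescent sensor mounted in charged protein fibers, which stops responding after low-salt stripping and refolding, probably because its empty pocket clings to the mounting.

Here the peptide would do the clinging, and the glass would be the mounting. Simple division promises 29 doses before decay, and chromatography would seem to agree, since it sees only liquid. I could prepare far too many mice.

With this little peptide, over 80% can remain in an untreated vial. Overall hydrophilicity doesn't cancel greasy side chains. The number isn't well replicated, but I'll promise five doses at most for now.

To do better, I'll try silanized vials with 5, 15 and 30 μg against an untreated one, keeping volume and heating fixed, and count both what comes out and what stays. Using 15 μg gives about 150 GBq/μmol. That needn't be a sacrifice, as tumor uptake can peak at intermediate molar activity and roughly halve at either extreme. I'll check biodistribution, then set the dose count from decay-corrected recovery at full scale.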